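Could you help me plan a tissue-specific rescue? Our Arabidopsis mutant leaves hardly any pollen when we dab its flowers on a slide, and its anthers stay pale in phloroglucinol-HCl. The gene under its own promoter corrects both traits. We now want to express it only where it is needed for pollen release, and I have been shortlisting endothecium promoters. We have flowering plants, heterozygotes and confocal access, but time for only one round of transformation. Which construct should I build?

The usual first choice would be an endothecium promoter, on the reasoning that pale anthers lack lignin and cannot open. But the stain chiefly reports coniferaldehyde residues. Anthers can lose almost all their colour, keep their lignin autofluorescence and open normally while the pollen dies inside. Your complementation leaves that possibility intact, because the gene could affect the two traits separately. How often this happens is unknown, so check before cloning, using at least three biological replicates of mutant and wild type.

1. Section anthers across stages 11 to 13 and stain with toluidine blue. The septum should be open at stage 12 and the stomium at 13. Follow pollen numbers throughout, as they can fall after a normal stage 11.
2. Put intact anthers in Alexander stain. Grains with cytoplasm turn purple, and aborted ones leave green, collapsed walls. Your dabbed slides cannot separate trapped pollen from absent pollen.
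3. Check surviving grains for three nuclei with DAPI, and test germination in vitro.
4. Image the endothecium in cleared anthers, exciting at 405 nm and collecting at 420–530 nm with identical confocal settings. Retained fluorescence suggests altered lignin composition, although proof needs chemical analysis. Loss of fluorescence too supports reduced deposition.
5. Pollinate mutant pistils with wild type, since failure to set seed would reveal a female defect that your construct might miss. Cross heterozygotes with wild type in both directions. Fewer than 50% heterozygous progeny points to a gametophytic effect.

The first two steps matter most. If anthers stay shut or open late with pollen inside, an endothecium construct is a sensible test. If they open on schedule around collapsed grains, you need to rescue pollen development. Reduced male transmission would then favour a promoter active in developing pollen, while normal transmission would favour a supporting tissue such as the tapetum.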